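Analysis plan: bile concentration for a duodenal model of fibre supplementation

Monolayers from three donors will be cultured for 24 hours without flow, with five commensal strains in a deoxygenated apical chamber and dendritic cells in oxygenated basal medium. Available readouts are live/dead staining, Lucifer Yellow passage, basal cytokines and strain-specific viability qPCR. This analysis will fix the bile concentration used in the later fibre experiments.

**Design.** For each donor, 0, 2, 4 and 8 mM conjugated bile salts (4:1 with phosphatidylcholine) will be tested with and without the consortium. Sterile aerobic wells at 0 and 4 mM will show oxygen's contribution.

**Primary comparison.** Only wells containing both bile and bacteria will determine eligibility. Their viability and permeability must match hypoxic wells containing neither, within margins set from replicate variation. Permeability equals basal volume × basal concentration / (area × time × apical concentration).

**Controls.** Damage in bile-only or bacteria-only wells will not disqualify a dose. Each component can be destructive under these conditions while the combination preserves the barrier, so demanding separate tolerance could exclude a working model.

**Selection.** We will adopt the eligible dose closest to the fasted level of 4 mM, with no untested safety reduction, since less bile may allow overgrowth. Cytokines and strain counts will aid interpretation, and inoculation will be verified in damaged wells. Because mutual protection has little replication behind it, each donor will be assessed separately.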